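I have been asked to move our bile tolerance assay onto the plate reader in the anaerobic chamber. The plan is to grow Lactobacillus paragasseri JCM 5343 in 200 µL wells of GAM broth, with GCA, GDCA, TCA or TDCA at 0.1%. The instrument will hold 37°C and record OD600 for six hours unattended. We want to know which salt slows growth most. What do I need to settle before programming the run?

My concern is the GDCA wells. GAM can gradually set solid at 0.1% GDCA, though the evidence is only anecdotal. The reader would keep producing numbers, and I could mistake a change in the medium for growth. The other three salts are usable at 0.1%.

I will first incubate tubes with 0, 0.05% and 0.1% GDCA, with and without cells at assay density, alongside matching tubes of the other salts at 0.1%. I will tilt them hourly for six hours under assay conditions and look for precipitate, which also raises OD600.

My starting dose is 0.05% GDCA, with 0.1% kept only if it stays fluid. I must label every curve with its concentration, since a half dose cannot give an equal-dose ranking. If we need 0.1% and it thickens, I will score growth on MRS agar instead.

Is halving the dose certain to work? No. It works for this strain over six hours, but our reagent lot could differ. I will run the tubes first and accept the plate only if its wells still pipette normally at the end.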